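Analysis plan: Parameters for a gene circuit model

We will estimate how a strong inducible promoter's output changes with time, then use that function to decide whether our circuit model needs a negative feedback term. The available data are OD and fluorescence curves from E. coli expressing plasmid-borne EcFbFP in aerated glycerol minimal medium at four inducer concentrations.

Model fitting will wait for reporter validation. EcFbFP degradation, possibly compounded by limited flavin, can lower fluorescence/OD here and imitate feedback. Because its extent in our strain is unknown, we will repeat all four conditions with otherwise identical iLOV and YFP constructs.

Within exponential growth, we will calculate background-corrected fluorescence/OD, c, and fit the time slopes of ln(OD) and ln(c), called μ and s. Where iLOV and YFP trends agree, iLOV's net production, c(μ + s), will enter the model. A decline absent from YFP will not count as evidence of feedback.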